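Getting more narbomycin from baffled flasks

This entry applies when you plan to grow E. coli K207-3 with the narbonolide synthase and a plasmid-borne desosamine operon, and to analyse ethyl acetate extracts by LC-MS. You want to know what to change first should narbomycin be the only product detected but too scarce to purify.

Check molar output against an empty-vector strain under the same selection, using compound-specific standards and allowing for recovery and growth. Absence of narbonolide does not clear the sugar pathway, which can reduce output roughly 30-fold while conversion appears total.

If the control produces just as little, fix the synthase. If it produces far more, inactivate rmlC, wecD, wecE, vioA and vioB in your producer. Removing these host routes from the shared TDP-sugar precursor raises titre more than tenfold. Confirm the gain against the parent, then switch strains.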